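Can a cell go missing without going anywhere? Microglia, the brain's immune cells, are commonly selected by a surface protein called CD11b. In mice whose microglia develop without the actin regulator Arp2/3, some lose much of it, for reasons unknown, and risk being overlooked. A badge worn reliably in health may be absent in altered cells.

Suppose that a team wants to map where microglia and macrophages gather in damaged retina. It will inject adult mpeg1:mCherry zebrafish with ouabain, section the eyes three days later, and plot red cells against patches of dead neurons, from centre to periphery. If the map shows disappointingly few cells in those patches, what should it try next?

The red reporter is this team's badge, and the lesion is what alters the cells. The mechanism may differ from that in mice, but the risk is alike: occupied ground could look empty, suggesting that scavengers never reach the debris.

From one to three days after this lesion, mpeg1:mCherry misses many apparent macrophages, despite marking essentially all leukocytes in undamaged retina. The team should redraw its map with an antibody to L-plastin, a general leukocyte protein, plotting every stained cell whether or not it is red. Neighbouring sections then need an Mpx stain, to show whether neutrophils are rare, and H&E, a standard tissue stain, to look for the vacuoles and swallowed debris typical of macrophages.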